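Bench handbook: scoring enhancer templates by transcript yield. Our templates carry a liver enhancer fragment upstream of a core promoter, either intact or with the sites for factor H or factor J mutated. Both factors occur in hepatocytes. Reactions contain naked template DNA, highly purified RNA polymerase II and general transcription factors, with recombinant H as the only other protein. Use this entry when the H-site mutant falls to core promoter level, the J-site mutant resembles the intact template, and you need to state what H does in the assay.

Lost expression can mislead when the mutated sites normally hold off a repressor present alongside their factor. In cells or crude extracts, distinguishing that from activation requires mutating both sets of sites. These reactions contain neither J nor any other candidate repressor, so the single mutants can be read directly.

1. Run the three templates and a core promoter control together at equal DNA concentrations, because template amount affects yield.
2. Subtract background and divide each transcript band by the recovery standard, so that handling losses do not look like regulation.
3. Divide each normalized value by that of the core promoter control and summarize independent reactions. This gives fold stimulation and its variability.
4. Confirm that omitting H brings the intact template down to basal yield, which ties stimulation to the protein.
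5. Report that H activates transcription through its sites in this system. A double mutant is unnecessary, since there is no repression to relieve.
6. Record the J-site template as a specificity control. It cannot reveal what J does in hepatocytes, because J was never supplied.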